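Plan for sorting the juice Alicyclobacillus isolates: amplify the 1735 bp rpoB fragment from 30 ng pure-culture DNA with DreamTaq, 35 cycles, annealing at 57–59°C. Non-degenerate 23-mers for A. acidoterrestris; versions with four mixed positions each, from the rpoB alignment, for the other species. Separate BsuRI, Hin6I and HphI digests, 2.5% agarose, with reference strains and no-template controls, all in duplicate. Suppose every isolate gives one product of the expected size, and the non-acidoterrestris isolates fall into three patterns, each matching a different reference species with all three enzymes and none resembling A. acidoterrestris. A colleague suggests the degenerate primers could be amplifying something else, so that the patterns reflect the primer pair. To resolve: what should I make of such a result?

I'll start with the template. It is pure-culture DNA, so the only plausible wrong target is another locus in the same genome. Four mixed positions give just 16 variants if each is twofold, with 19 of the 23 bases fixed. At 57–59°C, some mispriming is conceivable, but I would expect extra bands or the wrong size. To fool me, both primers would have to bind elsewhere, facing each other about 1735 bp apart, and that product would have to displace the rpoB they were designed for. It would also have to happen in every isolate and its matching reference. That is very unlikely.

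Next I follow the product into the digests. The primers contribute only 23 bases at each end, and the remaining 1,689 or so are copied from the organism. A mixed position could create or remove a terminal restriction site, but that would shift an end fragment by only about 20 to 30 bp. It could not rewrite the patterns for three enzymes, and scattered Taq errors would not produce visible bands.

On the gel, tiny fragments may be lost and similar ones may merge, but this affects isolates and references alike. Most tellingly, the degenerate primers yield three different patterns, each matching a known species, which points to differences in the templates.

I would read these as real rpoB differences and assign the isolates to the three matching species, distinct from A. acidoterrestris. Sequencing one amplicon per pattern would satisfy the colleague, but the sorting does not depend on it.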